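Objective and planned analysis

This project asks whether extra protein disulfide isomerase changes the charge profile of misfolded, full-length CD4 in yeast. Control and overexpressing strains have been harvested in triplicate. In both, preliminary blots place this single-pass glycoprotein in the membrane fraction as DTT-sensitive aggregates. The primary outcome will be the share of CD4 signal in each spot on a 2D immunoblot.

Spot shares will represent total CD4 only if it dissolves, so all membrane rinses will be detergent-free. A conventional Triton cleanup could enlarge the aggregates and strand them in the final pellet. Membranes will instead receive 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT directly, with an hour of mixing at room temperature.

Because support for this precaution is only qualitative, we will immunoblot equal proportions of the soluble and pelleted fractions from each strain. We will report soluble signal over total signal before comparing spots.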